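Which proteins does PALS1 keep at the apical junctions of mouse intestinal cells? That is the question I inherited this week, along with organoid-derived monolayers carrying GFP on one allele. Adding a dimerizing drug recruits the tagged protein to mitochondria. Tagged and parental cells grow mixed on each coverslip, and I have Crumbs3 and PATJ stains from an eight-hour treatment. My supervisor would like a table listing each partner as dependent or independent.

A stain after scaffold removal records both the initial disruption and whatever repair has followed. Release can be over within an hour, so I cannot enter "independent" on the strength of an eight-hour image. A stable knockout, with even longer to compensate, could mislead me in the same way.

Nor does the untagged allele guarantee protection. Pulling tagged Dishevelled away can disrupt fly wing complexes while untagged protein is still present. Whether PALS1 behaves like that is an open question, and a protein acting outside multivalent assemblies might simply be rescued.

Here is my plan, in order of importance.

1. I will watch how quickly GFP leaves the junctions, fix at that moment, and continue at hourly intervals. For any partner that returns, I will record separately whether its polarized distribution returns too.
2. I will treat the parental cells as possible responders, because disruption may cross cell contacts. Using one small circular region that excludes membranes, I will read cytoplasmic signal in the first, second and subsequent cells on each side of a tagged island. After averaging per coverslip, I will set the reference where those readings level off at baseline.
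3. I will compare tagged/untagged cells with tagged/null cells, and add extra untagged PALS1 to see whether it buffers. Antibody staining must show whether any PALS1 remains junctional, which a blot cannot do.
4. I will run vehicle, drug-only and trap-without-target cultures.
5. I will photobleach fluorescent versions of both partners, as one may loosen without visibly leaving. The stable amount equals intensity before bleaching × (1 − normalized recovery plateau).
6. I will repeat the removal with an inducible protease on its own time course, and check partner totals, E-cadherin and the cytoskeleton to exclude degradation or general collapse.

Every entry in my table will state the time and the distance from the tagged cells.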